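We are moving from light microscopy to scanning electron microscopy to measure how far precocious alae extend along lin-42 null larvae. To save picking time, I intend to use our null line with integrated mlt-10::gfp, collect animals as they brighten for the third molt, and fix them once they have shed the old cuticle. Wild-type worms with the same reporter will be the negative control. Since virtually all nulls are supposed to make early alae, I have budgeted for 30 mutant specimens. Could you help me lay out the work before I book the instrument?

The frequency of precocious alae depends on the whole strain, including its reporter, whichever microscope records it. In lin-42 nulls, expect mlt-10::gfp to leave only a minority with alae, and scm::gfp almost none. Most of your specimens could be smooth. Your wild-type control cannot warn you, because it has no early alae to lose.

1. Establish a baseline in the unmarked null by DIC, recording absent, partial and complete alae separately.

2. Raise all strains alike. Hatch eggs onto food at low density, because starvation also suppresses the phenotype. Follow individuals to confirm that vulval invagination marks the L3 molt in nulls that keep growing. Roughly three quarters arrest young, so plate well over 120 eggs for 30 specimens.

3. Before booking, score marked and unmarked nulls side by side. This is the decisive step. Apply Fisher's exact test to both the any-alae and complete-alae fractions. About 20 animals per genotype will expose gross suppression, whereas estimating a fraction near one half within ten percentage points takes about 100.

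4. If the reporter shifts either fraction, prepare unmarked animals for electron microscopy, staged by the vulva and the shed cuticle. Any cell counts can come from a separate marked strain. If you want labeled nuclei in the same animals, try elt-5::his-24::mCherry, which appears to preserve the phenotype, and put it through step 3 as well. All three reporters are hypodermal, so expression pattern will not identify a safe one.

5. If you later image suppressed or rescued lines, confirm the effect without the reporter. For weak rescue by a multicopy transgene, include a promoter-only array.

The evidence is limited to alae in one null allele, and the idea that extra promoter copies soak up a needed factor is untested. Base your specimen budget on your own DIC scores.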